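A hasty reader sees a fatty-acid-linked oligonucleotide in the albumin-sized fraction of plasma and names albumin as its carrier. Yet the peak can survive in plasma lacking albumin, possibly because a scarcer protein of similar size binds the drug. Size alone never identified the carrier.

Likewise, unpackaged plasmid can migrate with lipid nanoparticles during capillary electrophoresis, making packaging appear complete until different running conditions pull them apart. In both cases, distinct possibilities occupy one position on the only scale being examined.

**Practice problem**

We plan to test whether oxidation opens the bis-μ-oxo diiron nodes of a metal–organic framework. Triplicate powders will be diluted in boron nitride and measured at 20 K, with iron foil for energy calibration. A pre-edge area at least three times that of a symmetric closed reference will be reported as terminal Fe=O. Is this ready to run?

This verdict also depends on a single scale, so ask what else could land at the same place.

| Case | Scale | Expected | Alternative |
|---|---|---|---|
| Plasma | Size | Albumin | Another carrier |
| Particles | Migration | Packaged DNA | Free DNA |
| Framework | Area | Open core | Distorted closed core |

Uneven, short Fe–O bonds strengthen a pre-edge even when they bridge. The calculated gain can reach about fourfold, clearing the proposed threshold. This comes from one enzyme model, so overcounting open nodes is a suspicion here, but the plan cannot exclude it.

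Replace the threshold before running. Compute open, symmetric closed and distorted closed nodes with the framework's own ligands. Extend the scans to EXAFS, using 2.8–3.0 Å for closed and at least 3.2 Å for open as provisional Fe–Fe guides. Collect Mössbauer spectra, in which one narrow doublet would weigh against distorted closed nodes. Report opening only if an open model alone fits the combined data.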